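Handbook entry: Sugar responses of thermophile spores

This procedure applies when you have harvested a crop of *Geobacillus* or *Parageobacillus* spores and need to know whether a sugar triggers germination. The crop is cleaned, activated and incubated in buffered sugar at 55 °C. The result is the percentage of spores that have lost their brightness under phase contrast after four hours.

Spores darken when activation has prepared them to answer the sugar, so every count reflects their handling.

1. Check the stock's purification record, because an ethanol cleanup already activates these spores.
2. Use only one treatment, since either suffices. Give 50% ethanol for one hour at 25 °C and four water washes, or heat water-washed spores at 100 °C for 30 minutes and cool on ice.
3. Never follow the ethanol with that heating. Even with washes between them, expect 5% germination or less, which makes a good germinant look useless.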